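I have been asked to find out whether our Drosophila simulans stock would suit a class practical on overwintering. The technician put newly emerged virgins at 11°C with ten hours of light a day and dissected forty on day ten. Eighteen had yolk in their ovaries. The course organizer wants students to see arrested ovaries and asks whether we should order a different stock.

I can't reject the stock on day ten. In D. melanogaster treated this way, roughly half the females can have yolk at one to two weeks, few at three weeks, and about half again by six to nine weeks without rewarming. Early yolk is probably resorbed, and arrest later weakens. That pattern rests on limited evidence and may not hold in simulans, so I need our own curve.

I'll chill virgins within hours of eclosion and dissect at 0, 1, 2, 3, 4, 6 and 9 weeks, using four independent vials of ten each time. Any chamber at stage 8 or beyond makes a female positive, and I'll note the most advanced stage and any degeneration. Forty females give a 95% margin of about 15 points near 50%, before vial variation, so I'll ignore small dips.

Newly eclosed females should lack yolk, week-old females at 25°C should all have it, and a group rewarmed at three weeks will test reversibility. If a deep minimum appears, I'll time the transfer so that the class falls within it.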